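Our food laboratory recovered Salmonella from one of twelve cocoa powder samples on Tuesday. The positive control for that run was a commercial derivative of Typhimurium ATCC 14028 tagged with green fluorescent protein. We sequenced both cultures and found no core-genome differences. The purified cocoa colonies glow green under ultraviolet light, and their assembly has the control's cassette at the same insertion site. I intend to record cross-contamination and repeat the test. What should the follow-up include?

Go ahead and record cross-contamination. A match to ATCC 14028 is ambiguous when it rests on the core genome alone, because unmarked descendants of that strain occur in food, animals and patients and can be identical to laboratory stocks. Your isolate, however, carries the engineered tag of the control used in the same run. That indicates laboratory origin, and the fluorescent colonies show that the tag belongs to the organism and is not stray DNA in the sequencing library.

1. Invalidate the result, documenting the fluorescence, the cassette and the shared run.
2. Review the bench order, pipettes, racks and labels to find where a transfer or swap could have happened.
3. Clean the work area, replace opened reagents, and review the other samples and blanks from Tuesday.
4. Test a fresh portion of cocoa, preferably from an unopened pack, alongside a blank. Handle the positive control last and separately.

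Report the product on the basis of the valid repeat. This isolate gives you no reason to start tracing suppliers.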